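Anyone making sequencing libraries would assume that an enzyme which opens hairpin adapters in ligation buffer will also open them after ligation. In fact, USER II works poorly until the product is purified, probably because of an unidentified carryover. Residues of one step can thus disable the next.

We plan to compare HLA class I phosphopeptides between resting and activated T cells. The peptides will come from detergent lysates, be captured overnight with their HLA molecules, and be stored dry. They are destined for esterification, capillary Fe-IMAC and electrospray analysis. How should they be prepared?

Here the residues are detergents and polymers, and the vulnerable step is ionization. They probably suppress it, making shared peptides appear unique to the cleaner sample. Not just any column will do, because C18 can retain these contaminants and lose hydrophilic peptides. Early evidence favours hydrophilic interaction chromatography (HILIC).

1. Add 100 U/mL Benzonase and 2 mM MgCl₂ at lysis, since DNA can clog capillaries.
2. Load the peptides onto an equilibrated HILIC tip in 90% acetonitrile/20 mM ammonium formate, pH 3, and wash with that solvent.
3. Elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid, and dry thoroughly.
4. In a fume hood, esterify with 80 µL of anhydrous 3 M methanolic HCl for just 15 minutes. Dry and repeat.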